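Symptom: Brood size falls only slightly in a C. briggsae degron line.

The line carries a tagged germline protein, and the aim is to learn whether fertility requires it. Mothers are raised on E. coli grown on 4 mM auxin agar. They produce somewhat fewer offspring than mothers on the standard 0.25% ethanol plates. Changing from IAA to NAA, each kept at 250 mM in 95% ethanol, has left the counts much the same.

Possible cause: The mothers may be underfed on both preparations. High doses of either acid from ethanol can support less bacterial growth than potassium NAA (K-NAA) from water, so the change to NAA did not rule out nutrition. Support for this effect is only qualitative, and the roles of solvent and acid form are unresolved.

Check: Seed plain, ethanol-only and auxin plates from one culture and compare them without worms. Include K-NAA with and without matched ethanol to separate form from solvent.

Remedy: Prepare K-NAA at 250 mM in water, using 16 mL per liter for 4 mM, or 4 mL if 1 mM depletes the target adequately. Give equal portions of concentrated bacteria wherever lawns remain unequal.

Correct the control as well. Final ethanol percentage is the stock's ethanol percentage times final auxin concentration divided by stock concentration. Here, 95 × 4 / 250 gives 1.52%, about six times the standard control.

Before concluding: Count pilot broods on both K-NAA and IAA, alongside solvent controls and untagged mothers. Neither auxin dependably gives the stronger phenotype, so a mild defect on one does not show that the protein is largely dispensable.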